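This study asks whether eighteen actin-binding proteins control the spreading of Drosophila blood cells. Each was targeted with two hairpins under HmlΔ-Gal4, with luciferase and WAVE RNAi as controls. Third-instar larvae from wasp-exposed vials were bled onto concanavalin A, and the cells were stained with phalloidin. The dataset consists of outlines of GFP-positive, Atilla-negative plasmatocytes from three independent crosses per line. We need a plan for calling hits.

The measured cells are plasmatocytes, in which HmlΔ-Gal4 is active and WAVE loss visibly alters shape. Had the outlines come from lamellocytes, which switch this driver off and look normal without WAVE, we would need Tep4-Gal4 and a control such as frl RNAi. Here the existing design is appropriate. We will calculate area and circularity (4π × area / perimeter²), average them within each cross and confirm that WAVE RNAi separates from luciferase. A hit requires both hairpins to shift shape in the same direction after correction for multiple testing.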